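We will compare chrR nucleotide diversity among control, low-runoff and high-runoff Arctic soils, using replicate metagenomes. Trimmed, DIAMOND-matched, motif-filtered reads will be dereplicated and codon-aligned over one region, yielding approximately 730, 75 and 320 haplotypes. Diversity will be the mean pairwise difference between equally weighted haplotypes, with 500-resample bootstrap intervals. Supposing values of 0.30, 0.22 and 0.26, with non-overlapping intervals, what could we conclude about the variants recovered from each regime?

The diversity values fall in the same order as the haplotype counts, so we should ask whether the roughly tenfold range in counts could create the differences. It would matter for richness or the number of segregating sites, which accumulate as sequences are added. Mean pairwise difference is an average over pairs, however, and a random subset of 75 of the 730 control haplotypes would still be expected to give 0.30, only with more scatter. Even the small downward bias from drawing the same haplotype twice in a bootstrap is about one part in 75 for the smallest set, or roughly 0.003, against gaps of 0.04 and 0.08. The lower precision of that set is already reflected in its wider interval, so equalising the counts would not be expected to change the ranking.

Because each haplotype is counted once, the statistic describes how different the distinct recovered sequences are from one another, regardless of their abundance in the soil. The same region and filters apply to all three regimes, so the values can be compared directly.

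We would conclude that the recovered chrR variants are most divergent in control soil, intermediate under high runoff and most alike under low runoff, differing on average at 30%, 26% and 22% of aligned sites. Both runoff sets are less diverse than the control, by about 13% and 27% respectively, and diversity does not decline steadily with increasing runoff.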